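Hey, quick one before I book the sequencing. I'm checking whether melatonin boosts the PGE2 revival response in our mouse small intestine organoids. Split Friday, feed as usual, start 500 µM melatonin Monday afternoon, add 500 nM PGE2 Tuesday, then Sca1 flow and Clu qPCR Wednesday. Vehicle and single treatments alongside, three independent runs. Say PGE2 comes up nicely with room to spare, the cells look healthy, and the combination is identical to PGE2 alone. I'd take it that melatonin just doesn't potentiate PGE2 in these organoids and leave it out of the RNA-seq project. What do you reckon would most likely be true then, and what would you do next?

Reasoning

A clear PGE2 response with headroom rules out a dead assay or a ceiling, and healthy cells make toxicity an unlikely mask. At 500 µM, too little melatonin is hardly my first suspicion. Agreement between Sca1 and Clu across three runs would make me believe the null for this schedule.

What I am less sure about is the state of the organoids when melatonin arrives. Splitting is itself an injury. Freshly broken crypts pass through a transient regenerative state, with YAP activity and fetal-like gene expression, then settle into budding and ordinary Lgr5-driven growth. By Monday afternoon they have had three days to settle. PGE2 can push established organoids towards revival directly, but a modifier might work by sustaining the state that follows splitting, or by changing how the organoids develop from it. In that case melatonin would do little when started on Monday, even though the PGE2 control worked perfectly.

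Does the day of pretreatment cover this? It allows time for signalling and transcription, but it doesn't recreate that early window. Nor does the PGE2 response show that the cells were responsive to melatonin. Two days of exposure could also be too short for a gradual shift in cell composition. All three repeats would share these limitations.

My reading would be that melatonin adds nothing when given late to established organoids, while potentiation with exposure from plating remains a serious possibility. I lean towards timing as the explanation, though that is an inference and I hold it only tentatively. Before dropping it from the RNA-seq, I would run one direct comparison of melatonin started at Friday's split and maintained through feeds against the Monday start, keeping PGE2, harvest and matched controls the same. If early exposure boosts the response, sequence that schedule. If both are flat, leave it out.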